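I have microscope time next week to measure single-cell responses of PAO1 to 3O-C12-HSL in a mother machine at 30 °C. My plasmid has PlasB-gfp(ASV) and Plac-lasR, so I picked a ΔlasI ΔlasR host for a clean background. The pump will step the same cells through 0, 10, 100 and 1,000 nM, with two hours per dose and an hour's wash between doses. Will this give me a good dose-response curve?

Change the host first, to ΔlasI with its chromosomal lasR. The plasmid's lac promoter may express too little receptor for any detectable response. Keep the double mutant only if it induces in a six-hour comparison of both hosts, each given solvent or 1 µM signal.

Then give each dose its own uninduced exponential cells. Despite its tag, GFP(ASV) can take around six hours to decay by half in this species, so your washes would carry fluorescence from one step into the next. Image for at least six hours and choose an endpoint using both weak and strong doses, since weakly induced cells turn on later.

Widen the range as well. Sensitivity varies enough that 1,000 nM could still be on the slope. Try half-log steps from 1 nM to at least 10 µM with a solvent control, verify that the curve flattens, and concentrate the final run around its midpoint. Record intensity, fraction ON and growth at each dose.

The receptor and timing cautions rest on limited evidence, and labs disagree, so check both in your device, including one long washout.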